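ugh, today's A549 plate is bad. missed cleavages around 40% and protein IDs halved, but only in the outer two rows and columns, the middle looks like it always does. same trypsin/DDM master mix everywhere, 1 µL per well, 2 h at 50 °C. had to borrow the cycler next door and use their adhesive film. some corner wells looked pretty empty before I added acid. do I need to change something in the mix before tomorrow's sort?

No, leave the mix alone. The normal middle wells show it works, and bad edges with nearly empty corners point to evaporation. At 1 µL, even a small loss concentrates the digest, and drying stops it.

The likeliest culprit is the borrowed film sealing poorly at the edges, followed by a lid that was too cool or wasn't pressing on your plate. Go back to your usual film and cycler if you can. Otherwise, use a heat seal or firmly rolled PCR film, confirm the heated lid is on at about 65 to 70 °C, and add a compatible compression pad if contact is loose. Spin down before incubating, then cool and spin again before opening.

Today, run a mock plate with 1 µL of buffer and DDM in the corners, edges and middle for the full two hours. Droplets on the film that spin back down suggest a cool lid, while volume that stays missing means a leak.

If the edges still dry, leave cells out of the outer two rows and columns tomorrow and fill those wells with water. If you need every well, adding about 0.5 µL of water every 30 minutes or so can help, adjusted to the loss you see.

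Today's middle wells should be usable, but exclude the affected ones, since normalization won't repair incomplete digestion.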